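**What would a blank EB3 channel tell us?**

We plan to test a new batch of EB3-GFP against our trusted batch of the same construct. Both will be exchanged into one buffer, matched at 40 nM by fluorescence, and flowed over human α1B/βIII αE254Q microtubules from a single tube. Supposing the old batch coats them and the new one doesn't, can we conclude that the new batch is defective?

**Best answer**

Salt differences would be the first suspect, but your buffer exchange removes them. You are also relying on a polymer made wholly of mutant subunits, in which small local changes can add up to abnormal overall behaviour. This probably explains why pure Q grows too quickly, bends and is under-expanded. Measuring cap properties calls for about 20% Q with 80% αE254N, matched to wild-type growth and independently checked.

Your conclusion, though, compares two batches on one substrate, and transfers nothing to a native cap. You need microtubules that persist and bind EB3 uniformly, and pure Q reliably does both. Its oddities are identical for the two batches, and the old one would demonstrate that the binding sites work.

So yes, that result would condemn the new batch. Keep pure Q, use the same imaging settings for both, and remake the EB3 if it fails.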